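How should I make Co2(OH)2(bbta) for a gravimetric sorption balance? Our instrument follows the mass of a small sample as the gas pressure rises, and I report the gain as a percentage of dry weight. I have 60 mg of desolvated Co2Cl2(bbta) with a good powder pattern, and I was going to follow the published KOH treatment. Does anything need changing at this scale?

Change the base. KOH can deposit appreciable Co(OH)2, which your balance counts as dry sorbent, shrinking every percentage you report. Put your 60 mg in 60 mL of 1 M aqueous ammonia at room temperature for a day, filter, and do this twice more with fresh liquid. The weak base keeps hydroxide low, which probably spares the framework, and the generous volume draws off chloride. Not every lab sees the same outcome, so test your product for leftover chlorine and, separately, for Co(OH)2 by powder diffraction.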